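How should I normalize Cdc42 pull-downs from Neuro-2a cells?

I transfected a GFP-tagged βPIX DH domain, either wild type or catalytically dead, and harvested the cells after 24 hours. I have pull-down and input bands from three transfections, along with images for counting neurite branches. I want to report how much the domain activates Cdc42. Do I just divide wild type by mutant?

Dividing by the mutant is the customary calculation, but it cancels anything that both fragments do. Active non-muscle myosin II holds Dbl-family GEFs inactive by binding their DH domains. A dead fragment can still compete for myosin, and it can raise Cdc42-GTP, apparently by freeing the cell's own GEFs. Your ratio could be one even though both constructs activate Cdc42.

The essential fix is to repeat the experiment with GFP alone. Calculate activation as (pulled-down/total Cdc42 with fragment) divided by (pulled-down/total Cdc42 with GFP), and score branching against GFP too. Similar increases at matched expression point to a noncatalytic mechanism. Then work through the following steps.

1. Write down what the fragment binds. Tying up a substrate or activator should lower activity, while tying up an inhibitor should raise it.

2. Immunoprecipitate endogenous βPIX using an antibody against a region outside the DH domain. Displacement should leave less myosin IIB per unit of recovered βPIX.

3. Treat GFP cells with 50 µM blebbistatin for 30–60 minutes, alongside vehicle, to release GEFs by a separate route.

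4. Blot for Rac1 as well, because the GTPase that responds may depend on cell type.

5. Keep growth factor exposure and harvest times identical. In responsive cells, nerve growth factor briefly separates the complex within about ten minutes.

6. Check which event comes first, since active Cdc42 can itself break up the complex, apparently through PAK1. Ask whether displacement survives dominant negative PAK1 and whether GEF depletion weakens activation. You may need several knockdowns.

The direct evidence is thin, labs have not all seen the same thing, and other mechanisms remain possible, so measure the effect in your Neuro-2a cells. Do not assume it where myosin holds little GEF, or with a full-length dead GEF, which can be dominant negative through its other domains.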